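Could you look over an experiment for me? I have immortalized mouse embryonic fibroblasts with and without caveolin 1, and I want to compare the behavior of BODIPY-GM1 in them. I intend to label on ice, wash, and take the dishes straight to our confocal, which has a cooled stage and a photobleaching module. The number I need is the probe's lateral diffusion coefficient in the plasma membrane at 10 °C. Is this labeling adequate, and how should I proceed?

Your labeling is adequate. Short exposures mislead when the question is where added glycosphingolipid eventually goes inside the cell. In some immortalized mouse fibroblasts, caveolin 1 knockouts look normal at 15 minutes but collect the lipid in late endosomes or lysosomes over hours. That outcome varies from lab to lab, so anyone studying it should check their own line with a 3-hour load and 1-hour chase. You are measuring movement in the plasma membrane of cold cells, however, and internalized probe would only add background.

1. Grow both lines to similar density on glass-bottomed dishes, and rinse them with cold, serum-free, HEPES-buffered medium.
2. Label on ice for 30 minutes with albumin-complexed BODIPY-GM1, starting at about 1 µM. Use the lowest concentration that gives a clear signal, and keep it the same for both lines.
3. Wash with cold, albumin-free buffer and let each dish settle at 10 °C, where endocytosis is strongly suppressed.
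4. Choose flat, evenly labeled membrane without bright puncta. Record several baseline frames, bleach a disk about 2 µm in radius as quickly as possible, and image rapidly until recovery levels off.
5. Subtract background, correct for fading with an unbleached region, and normalize to the baseline.
6. Find the time to half of the eventual recovery. For a uniform disk and simple diffusion, D = 0.224 × r²/t, where r is the radius and t is that half-time.
7. Calculate the mobile fraction as the recovered intensity divided by the intensity lost on bleaching.
8. Repeat on separate days with coded dishes and identical settings, and compare genotypes using each day's preparation as a replicate.

Go ahead with the cold labeling you proposed, and report diffusion coefficients and mobile fractions for both lines at 10 °C.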